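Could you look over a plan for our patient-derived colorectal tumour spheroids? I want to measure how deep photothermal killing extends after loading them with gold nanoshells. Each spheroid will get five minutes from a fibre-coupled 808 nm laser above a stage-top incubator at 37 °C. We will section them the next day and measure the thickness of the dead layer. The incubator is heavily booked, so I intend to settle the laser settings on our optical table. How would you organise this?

The usual approach is to find a tolerated power on the table, see that the medium barely warms, and take that setting to the incubator. Its flaw is that tolerance may not survive the move. Some mouse glioma and melanoma cultures, with no particles present, lose viability at 37 °C under 808 nm powers they tolerate at room temperature. Their medium warms only about 2 °C on the bench, so that reading gives no warning.

Whether human spheroids lit from above behave similarly is an open question. If yours do, you could count laser damage as nanoshell killing and overestimate its depth. I would book the incubator for the following work.

1. Grow particle-free spheroids from every patient line to the size you will treat. Use the final plate type and medium volume.
2. Let them reach 37 °C in the stage-top incubator, with the lid, fibre distance and spot size fixed as they will be for treatment.
3. Expose replicate spheroids for the full five minutes, using a separate group for each power. Span a wide range, starting well below your intended setting. Wattages from other people's plates will not tell you the limit for your fibre.
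4. Hold unirradiated spheroids in that incubator for the same time.
5. At 24 hours, compare viability between exposed and unexposed groups. Section some as well, since spheroids can have dead cores without any treatment.
6. Locate the first decline for each line. For comparisons between patients, choose one power below the decline in the most sensitive line.
7. Treat loaded spheroids at that power, with untreated, nanoshell-only and laser-only groups in every run.

Spend your first incubator booking on the particle-free series, and measure killing depth at the power it supports.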